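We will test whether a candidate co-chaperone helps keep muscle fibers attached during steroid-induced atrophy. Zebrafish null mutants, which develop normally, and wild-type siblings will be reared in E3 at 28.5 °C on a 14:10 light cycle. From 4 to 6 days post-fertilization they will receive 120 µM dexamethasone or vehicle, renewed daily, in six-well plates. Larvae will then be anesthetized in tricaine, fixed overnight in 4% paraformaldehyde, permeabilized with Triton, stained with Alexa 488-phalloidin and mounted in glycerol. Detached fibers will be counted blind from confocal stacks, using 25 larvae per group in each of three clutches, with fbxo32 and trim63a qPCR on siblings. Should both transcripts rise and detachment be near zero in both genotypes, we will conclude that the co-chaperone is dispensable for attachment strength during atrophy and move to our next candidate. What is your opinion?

Let's start with what has to happen before we can count a detached fiber. The attachment must be weakened, and something must then pull hard enough to break it. Phalloidin shows us the aftermath, so it reports attachment strength only when the muscle has been loaded. Scoring undisturbed larvae works for severe dystrophic mutants because their junctions fail during ordinary movement. Our mutants develop normally, so any weakness is likely to be subtler.

Now consider how much load these fish experience. Larvae in still E3 swim in brief, easy bouts, and we anesthetize them before fixation. Dexamethasone may reduce the load further, since atrophying fibers generate less force. A junction could therefore lose much of its safety margin and still hold. Near-zero detachment in both genotypes is what we would expect whether the co-chaperone is dispensable or matters only under strain.

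Could the drug simply fail to act? Daily renewal at this concentration makes that unlikely, and rising fbxo32 and trim63a would confirm that the atrophy program is engaged, although they say nothing about mechanical stress. Could maternal protein mask the null? That is possible, but little should usually remain by days four to six. Could staining hide the damage? Older larvae are harder to permeabilize, but poor penetration would show up as dim deep fibers in the stacks, and retracted fibers are otherwise conspicuous. None of these justifies altering the protocol.

I am fairly confident that the proposed conclusion risks discarding a real candidate, so I would make two changes. First, we should load the muscle shortly before fixation, using standardized electrical stimulation in all four groups, set just below the level that damages vehicle-treated wild types. Second, we should include a mildly attachment-compromised control, such as a partial laminin knockdown, to show that this challenge exposes hidden weakness. If that control detaches while the steroid-treated mutants hold as well as their siblings, we can reasonably move on.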